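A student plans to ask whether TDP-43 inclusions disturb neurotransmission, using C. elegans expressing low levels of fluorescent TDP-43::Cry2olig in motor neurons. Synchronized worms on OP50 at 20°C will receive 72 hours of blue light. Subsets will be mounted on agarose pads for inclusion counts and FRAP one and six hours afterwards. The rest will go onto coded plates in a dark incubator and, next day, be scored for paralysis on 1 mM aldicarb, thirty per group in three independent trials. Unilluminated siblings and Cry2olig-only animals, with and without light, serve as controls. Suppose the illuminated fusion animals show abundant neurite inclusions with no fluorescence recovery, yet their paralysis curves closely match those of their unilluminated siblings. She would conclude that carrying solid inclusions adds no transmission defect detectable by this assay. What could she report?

Her conclusion depends on what the neurons contained when the worms met the aldicarb. Inclusions were examined one and six hours after illumination, whereas paralysis was scored the next day, after a night in darkness. Cry2olig clustering reverses in the dark, so the force driving assembly was absent throughout that gap.

The lack of fluorescence recovery offers some reassurance, because TDP-43 may hold an inclusion together after Cry2olig has relaxed, and survival for six hours suggests that it does. However, FRAP measures exchange over seconds or minutes. It does not show that a structure can withstand a night of chaperone activity, autophagy or extrusion. With low expression and no further light, clearance could plausibly outpace formation. Matching curves could therefore mean either that inclusions are harmless in this assay or that the worms lost them and recovered.

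Other concerns are better covered. Prolonged blue light or Cry2olig clustering could alter aldicarb sensitivity, but the Cry2olig-only groups would reveal that. The fusion might impair transmission even without light, which she can see by comparing the two unilluminated strains, and her claim concerns only an added defect anyway. Aldicarb can miss subtle changes or opposing cholinergic and GABAergic effects, but she already limits her wording to what this assay detects. None of these controls, though, establishes that the tested animals still carried inclusions.

For now, she can report that illumination produced neurite inclusions with no measurable fluorescence recovery up to six hours afterwards, and that aldicarb sensitivity the following day was not detectably changed. I cannot say whether the inclusions cleared, but I am fairly confident that the risk is too substantial for her stronger claim. To support it, she should make one addition, repeating the inclusion counts and FRAP on illuminated and unilluminated worms taken from the dark plates when the aldicarb assay starts. If abundant, immobile inclusions remain specifically in the illuminated group and the curves still match, her conclusion stands.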